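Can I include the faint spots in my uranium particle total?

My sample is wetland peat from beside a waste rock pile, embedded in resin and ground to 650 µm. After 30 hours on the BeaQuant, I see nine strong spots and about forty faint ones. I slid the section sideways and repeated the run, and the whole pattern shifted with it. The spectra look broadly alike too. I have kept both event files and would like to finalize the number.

Plot every spot's counts against time before including it, even the strong ones. Use about 25 equal bins spanning an entire run. Uranium stays flat within counting noise, air pockets usually ramp up over 4–10 hours and then hold, and dust or electronic discharges fade. This matters because resin sections thicker than about 100 µm can show weak false spots at surface pockets. Those slide along with your peat and can resemble grains spectrally, so neither check excluded them. Total the steady spots, and list likely artifacts and those too sparse to judge separately.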